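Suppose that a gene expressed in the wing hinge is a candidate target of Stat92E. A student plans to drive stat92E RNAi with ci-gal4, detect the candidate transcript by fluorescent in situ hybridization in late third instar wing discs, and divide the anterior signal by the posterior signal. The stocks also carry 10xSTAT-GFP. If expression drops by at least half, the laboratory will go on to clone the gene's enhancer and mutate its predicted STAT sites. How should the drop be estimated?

Estimate it against separate discs, because the knockdown changes both compartments. JAK/STAT normally restricts expression of its own ligand, Unpaired. Anterior stat92E RNAi releases that restriction, and the extra ligand drives posterior signalling above normal, enough to induce ectopic wing tissue. A transcript that follows STAT activity could therefore rise in the denominator. Even one that falls for another reason, as the posterior changes fate, would distort the ratio.

Raise ci-gal4 larvae without the hairpin in parallel, and hybridize and image both genotypes identically. After subtracting background, calculate two values:

Anterior change = knockdown anterior hinge / mean control anterior hinge.

Posterior change = knockdown posterior hinge / mean control posterior hinge.

Do the same for 10xSTAT-GFP, and stain for Nubbin to locate any ectopic wing. To inhibit the anterior without creating that tissue, drive truncated Dome (UAS-domeΔCYT) with ci-gal4 at 25 °C. It is considered milder, so confirm that the anterior reporter falls.

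Proceed to the enhancer if the anterior transcript is at most half its level in the control anterior.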